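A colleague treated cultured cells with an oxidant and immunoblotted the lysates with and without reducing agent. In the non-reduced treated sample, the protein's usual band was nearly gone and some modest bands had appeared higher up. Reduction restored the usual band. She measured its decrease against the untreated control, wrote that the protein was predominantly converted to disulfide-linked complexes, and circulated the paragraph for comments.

The word "predominantly" is unsupported. The upper bands gained far less than the monomer lost, and the bulk of the protein could still be monomer that the antibody recognizes only after reduction. Her reduced control would look the same either way. For now, she can claim larger species and a reductant-reversible fall in monomer immunoreactivity.

A proportion requires reducing the protein after it has been separated. She should block thiols with N-ethylmaleimide before lysis, run a non-reducing lane for each condition, and excise it. A starting treatment for the strips is 15 minutes in 500 mM DTT at 65 °C, titrated until detection improves no further. Each is then laid across another gel, run with reducing buffer, and blotted.

On this diagonal gel, original monomer stays on the diagonal, while released subunits lie beside it at the same height. Dividing the released signal by released plus diagonal monomer signal, all unsaturated, approximates the fraction complexed, although large complexes may be undercounted. Support for masking comes from a single protein, so her own gel must establish whether it applies.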